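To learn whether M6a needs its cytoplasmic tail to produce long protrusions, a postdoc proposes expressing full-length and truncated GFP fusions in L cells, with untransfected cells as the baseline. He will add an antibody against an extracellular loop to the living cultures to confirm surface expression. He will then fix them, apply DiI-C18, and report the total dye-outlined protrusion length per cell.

The most important revision is to measure GFP. In fixed cells, DiI shows only some of the tubule length visible through tagged M6a. The construct that grows the most could lose the most from its score, making the tail seem dispensable. Untransfected cells have no tag to trace, so the baseline should be a non-tubulating GFP membrane protein with comparable expression and surface delivery.

The antibody step also needs to move. Some anti-M6a antibody may be harmless, but at least one collapses live tubules in under a minute. He should fix first, then stain without detergent.

That leaves the fixative, which shortens or removes protrusions in some cells. M6a tubules are still seen afterwards, though that does not show they all survive. He should photograph GFP in 5–10 live cells per construct, with exposure set for the fine tubules, and retrace those cells once fixed. If any group loses number or length beyond his retracing error and the usual change between frames, he should compare all constructs by quick, gentle live imaging. If none does, the revised fixed-cell experiment can go ahead.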